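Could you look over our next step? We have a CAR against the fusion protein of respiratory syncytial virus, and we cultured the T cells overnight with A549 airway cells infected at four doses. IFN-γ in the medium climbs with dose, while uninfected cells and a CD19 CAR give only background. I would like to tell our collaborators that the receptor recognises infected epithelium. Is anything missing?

Yes. Fusion protein also covers free virions, which become more plentiful with dose and may trigger your CAR directly. Your controls would stay negative either way.

Incubate 50,000 T cells with purified virus at zero and 0.5–8 infectious units per cell, without A549 cells, and measure IFN-γ at 24 hours. Include CD19 CAR and non-transduced cells, plus anti-CD3/CD28 as a positive control. If only your CAR responds to virus, it recognises virions. Before claiming that it recognises epithelium, show fusion protein on unpermeabilised infected cells together with CAR-specific lysis.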